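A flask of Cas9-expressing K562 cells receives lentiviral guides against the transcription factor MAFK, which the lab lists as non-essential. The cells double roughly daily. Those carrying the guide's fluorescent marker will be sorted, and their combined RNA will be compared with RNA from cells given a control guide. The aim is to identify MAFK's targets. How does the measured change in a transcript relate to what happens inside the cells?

Suppose a fraction f of sorted cells is null and expresses a target at r times normal. The others contribute 1 − f, giving a pooled fold change of 1 − f + fr.

The signal is therefore f(r − 1). Overgrowth by functional cells shrinks f, while compensation moves r towards 1. Either could erase a strong day 3–5 response by about day 7, even for a "non-essential" gene.

Hence harvest around day 4 (day 2 for essential genes), and consider late negatives unresolved until you have looked earlier. Evidence for this timing is mixed, so verify it with a time course.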